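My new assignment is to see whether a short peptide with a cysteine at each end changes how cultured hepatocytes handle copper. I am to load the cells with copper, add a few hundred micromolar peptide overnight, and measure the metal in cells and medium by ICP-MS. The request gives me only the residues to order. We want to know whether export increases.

Ordered that way, it will probably arrive uncapped. Uncapped CKGC is said to injure cells badly, although its capped, DTT-treated form protects a T-cell line against Fas. That establishes neither harm nor safety for my peptide, but copper leaking from dying hepatocytes would resemble export.

I'll request N-acetylation and C-amidation and verify the certificate. Whichever form I use, I'll first run it alone at 10–600 μM overnight, reading ATP and dead-cell staining. Only a stock retaining around 90% of matched-vehicle viability or more at my dose goes forward.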